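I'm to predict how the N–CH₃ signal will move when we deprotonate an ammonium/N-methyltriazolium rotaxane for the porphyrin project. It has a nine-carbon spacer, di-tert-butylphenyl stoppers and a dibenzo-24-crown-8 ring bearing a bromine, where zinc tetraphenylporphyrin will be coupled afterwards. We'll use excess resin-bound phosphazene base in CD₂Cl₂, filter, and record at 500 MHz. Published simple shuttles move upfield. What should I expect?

Signals from the base could bury the methyl, but ours leaves with the resin.

I am, though, taking an expectation from one family and applying it to a relative. If they differ in something the number depends on, my forecast will resemble the source family too closely. Bacterial geneticists meet this when replication speeds from other species underpredict the extra gene copies near a slow grower's origin, probably because it also replicates slowly.

Here the difference would have to be a large aromatic group within reach of the vacant triazolium. A flexibly tethered porphyrin probably folds over that site and shields it until switching loosens the fold, and the methyl then moves about 0.6 ppm downfield.

But our porphyrin goes on afterwards. The crown in this tube carries only a bromine, so there is no porphyrin shielding to lose, and the compound belongs with the simple shuttles. I'll predict an upfield move and run the spectra as planned.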